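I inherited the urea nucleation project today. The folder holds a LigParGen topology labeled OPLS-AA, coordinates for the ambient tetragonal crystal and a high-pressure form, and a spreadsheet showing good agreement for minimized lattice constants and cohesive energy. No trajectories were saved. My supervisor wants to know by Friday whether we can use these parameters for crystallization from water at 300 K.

Above all, I need to watch this crystal at temperature. I'll run 5 × 5 × 5 cells for at least 10 ns at 300 K and ambient pressure, letting each axis scale separately, and see whether the molecules keep their rows.

I expect they won't. Despite the label, LigParGen supplies its own charges, so this is effectively a different force field from tabulated OPLS-AA. Its urea ends up dense, disordered and frozen, which is worse than preferring the wrong polymorph. Overly strong charges are the probable, though unproven, reason. I'll list both charge sets and run the tabulated model as my control.

The spreadsheet can't reassure me. A minimizer never crosses barriers, and amorphous urea can have a cohesive energy close to the sublimation enthalpy. I'll trust that comparison only once I've seen order.

Whatever survives gets hotter runs and a restart from the high-pressure form, followed by checks of solution density, radial distributions and diffusion through supersaturation. Friday's recommendation must pass as both crystal and solution.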